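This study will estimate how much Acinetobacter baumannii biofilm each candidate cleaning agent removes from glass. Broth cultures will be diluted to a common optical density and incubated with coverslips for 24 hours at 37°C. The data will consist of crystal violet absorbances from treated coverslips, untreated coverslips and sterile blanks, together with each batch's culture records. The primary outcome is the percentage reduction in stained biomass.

A common optical density leaves one influential variable unspecified, namely whether the starter was shaken. Static starters yield substantially more biofilm after identical dilution, so ignoring agitation could narrow the measurable range or confound treatment effects.

All main batches will therefore come from starters held without agitation in low-salt LB for about 24 hours at 37°C, then diluted directly to OD600 0.05. Vessel, volume and age will be fixed and reported.

Because the magnitude of the benefit is poorly established, each strain will first be piloted with at least three independent cultures per starter condition, equal in age and inoculum OD. Gain will be calculated as (mean static signal − blank) / (mean shaken signal − blank). Work will proceed once replicate variation is small relative to the target reduction.

Removal will be calculated as 100 × [1 − (treated − blank) / (untreated − blank)], always within one starter condition. Batches from shaken starters will be analyzed separately, and weak controls will prompt a review of starter handling. No conclusions about viability will be drawn.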